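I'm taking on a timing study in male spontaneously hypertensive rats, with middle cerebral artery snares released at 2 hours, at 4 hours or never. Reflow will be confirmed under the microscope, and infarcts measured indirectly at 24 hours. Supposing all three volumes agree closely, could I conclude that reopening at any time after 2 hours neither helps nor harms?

Identical volumes might suggest that the arteries never reopened, but I'll have watched them refill.

The trouble is the leap from two early times to every later one. A level response can mean that one process has finished before another has begun. Here, rescue would be over, while damage from returning blood might still lie ahead. My permanent group can't speak for the late times because it never experiences reflow, so I could wrongly declare late reopening safe.

This model can show exactly that plateau and then overshoot it, with 6-hour release giving around 1.5 times the permanent volume. The explanation is unconfirmed, and not all labs see it, so it needs testing here. I'll add a 6-hour group, match anesthesia and feeding, and measure it at 24 hours from occlusion onset, reporting swelling separately. I'll confine my conclusion to the release times tested and to that endpoint, and pilot any others before making claims about them.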